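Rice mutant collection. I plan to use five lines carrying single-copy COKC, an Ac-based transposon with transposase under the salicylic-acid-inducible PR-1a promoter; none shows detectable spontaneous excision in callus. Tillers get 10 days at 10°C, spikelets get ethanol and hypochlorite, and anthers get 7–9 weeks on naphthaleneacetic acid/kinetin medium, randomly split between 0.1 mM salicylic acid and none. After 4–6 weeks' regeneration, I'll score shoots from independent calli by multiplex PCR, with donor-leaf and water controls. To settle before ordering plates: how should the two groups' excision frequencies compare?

The comparison depends on whether anything besides added salicylic acid switches on the transposase. PR-1a is a defence promoter and rice makes its own salicylic acid, so chilling, sterilisation and months of culture could conceivably cause excision in both groups. To erase the difference, however, these stresses would have to induce nearly as well as the treatment. The five lines show no detectable excision in callus, which already involves wounding, hormones and prolonged culture. Chilling and microspore origin are new, but give little reason to expect such strong activation. Both groups share them, so any background will be measured in the untreated group and not credited to the inducer.

Excision inherited from the donor could also inflate both counts. The donor-leaf PCR would reveal early events, while occasional later sectors would be distributed between groups by randomisation.

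Excision should therefore be clearly more frequent with 0.1 mM salicylic acid, with few or no events in untreated shoots. The size of the increase will probably vary between lines and cannot be predicted from these details. The plates can be ordered as planned, with frequencies calculated among shoots carrying the construct, since about half the microspores of a hemizygous donor will lack it.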